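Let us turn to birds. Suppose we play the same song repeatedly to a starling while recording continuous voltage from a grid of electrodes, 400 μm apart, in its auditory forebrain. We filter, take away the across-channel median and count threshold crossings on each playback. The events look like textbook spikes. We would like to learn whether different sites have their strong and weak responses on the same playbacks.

Those counts can correlate even if the neurons don't. Shared background survives median subtraction and produces simultaneous crossings that pass for spikes. So whiten first and threshold afterwards. Multiply the voltages by the inverse square root of their channel covariance, lightly regularized, and flag events beyond 3σ. Estimate the covariance again from the unwhitened data, leaving those events out so that it captures background. Whiten the whole recording with this second estimate and detect near −6σ. The method is only lightly tested, so check that excess submillisecond coincidences vanish while most spikes remain.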